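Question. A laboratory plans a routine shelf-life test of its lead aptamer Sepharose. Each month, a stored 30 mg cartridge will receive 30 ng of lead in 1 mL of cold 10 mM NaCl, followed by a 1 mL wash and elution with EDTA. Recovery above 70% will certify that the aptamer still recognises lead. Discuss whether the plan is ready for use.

Model answer. The test credits one kind of site with everything that a whole solid retains. Yet an extensive surface offers so many incidental contacts that, together, they can rival the intended interaction. RNA mapping shows a similar pattern: membranes meant to keep only RNA crosslinked to protein sometimes keep free RNA too, for unknown reasons, and so exaggerate the bound amount.

In the cartridge, the extra signal is lead held by the DNA backbone and support. An aptamer that had lost its ability to fold would still carry its charged phosphates, so spoiled stock could be certified.

The plan is not ready. Dilute monovalent salt lets DNA sorbents retain divalent metals irrespective of sequence, and a recognition test needs a medium that prevents this. The laboratory should condition and load in 5 mM MgCl₂ at pH 6.0, then wash with 5 mL of it, all at 4 °C. Elution should use three 250 µL portions of 1 mM EDTA at room temperature, each held for seven minutes. Certification should rest on the gap between aptamer and poly-T cartridges, with sound material giving about 80% recovery against about 10%.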